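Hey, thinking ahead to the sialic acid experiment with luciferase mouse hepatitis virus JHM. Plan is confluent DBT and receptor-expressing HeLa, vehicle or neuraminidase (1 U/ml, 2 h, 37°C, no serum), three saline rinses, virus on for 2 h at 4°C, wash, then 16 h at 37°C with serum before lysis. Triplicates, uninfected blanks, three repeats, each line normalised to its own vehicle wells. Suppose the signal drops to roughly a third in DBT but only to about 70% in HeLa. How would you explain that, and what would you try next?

Neuraminidase trims terminal sialic acids from the cell surface while leaving the protein receptor, CEACAM1a, in place. Virus binds but barely enters at 4°C, so your wash selects for particles that attached during those two hours, and luciferase reports the infection that follows.

Could the enzyme simply be making the cells sick or poor at expressing the reporter? That is unlikely to explain a threefold drop. Two hours of neuraminidase is generally well tolerated, the vehicle wells share the serum-free incubation, and the enzyme is rinsed away before 16 hours in complete medium. The much smaller HeLa response also argues against a broadly toxic preparation.

I'd read it as sialic acids helping attachment in both lines, with DBT depending on them more. The likeliest reason is receptor density. HeLa cells engineered to express CEACAM1a probably have enough to capture virus directly, whereas DBT cells, with endogenous levels, gain more from weak sialic acid contacts that hold particles until they meet a receptor. The lines could also differ in their sialoglycans or in how completely they are stripped.

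Next, I'd measure surface CEACAM1a by flow cytometry and compare sialic acid removal by lectin staining. Then I'd measure bound viral RNA straight after the cold wash to see whether the loss occurs at attachment. Finally, repeat the treatment in HeLa cells sorted for low and high CEACAM1a. If receptor density is the explanation, the low expressers should behave more like DBT.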